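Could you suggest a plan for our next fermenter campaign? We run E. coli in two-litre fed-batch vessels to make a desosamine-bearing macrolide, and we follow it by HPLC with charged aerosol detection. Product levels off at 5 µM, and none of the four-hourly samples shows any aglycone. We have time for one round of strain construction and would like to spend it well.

The usual choice would be a stronger synthase, but sugar genes can slash polyketide production while conversion stays complete. First run a matched vessel without those genes. Divide your producer's molar total of glycoside and aglycone by that vessel's aglycone. If the answer is well under one, spend your round removing any rmlC, wecDE and vioAB, which siphon off the TDP-sugar precursor, while preserving rmlA and rmlB. Roughly tenfold gains are possible, though support comes from flasks, so confirm against the parent in three independent runs.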